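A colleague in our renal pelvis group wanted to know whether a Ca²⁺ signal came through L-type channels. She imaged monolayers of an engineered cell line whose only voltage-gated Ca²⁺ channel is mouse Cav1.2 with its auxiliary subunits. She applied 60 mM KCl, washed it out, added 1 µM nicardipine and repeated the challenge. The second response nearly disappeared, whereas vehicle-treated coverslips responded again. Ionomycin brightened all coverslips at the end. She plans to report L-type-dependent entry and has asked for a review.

These cells have Cav1.2 as their sole voltage-gated Ca²⁺ channel, and that makes her reading sound.

A single dihydropyridine becomes hard to interpret when several channel types could support a signal. In intact renal pelvis, waves that survive nicardipine might rely on the less sensitive Cav1.3, and waves lost in isradipine might have suffered T-type block. There, one compares several drugs across concentrations and includes a selective T-type blocker. Her cells contain neither Cav1.3 nor T-type channels, so that comparison has nothing to resolve. She is also asking about the KCl response itself, and makes no inference from depolarised cells to spontaneous activity.

She can finish with the ordinary analysis.

1. Subtract background fluorescence and use the same regions of interest for both challenges.
2. Define F₀ as the mean signal just before each challenge, and calculate the peak response as (F − F₀) / F₀.
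3. Divide the second peak by the first for each coverslip, which allows for differences in starting responsiveness.
4. Calculate percentage inhibition as 100 × (1 − mean nicardipine ratio / mean vehicle ratio), using coverslips from the same culture with matching timing and solvent. This corrects for any decline on repeated stimulation.
5. Summarise across independent cultures, showing each culture's value and a confidence interval. Cells sharing a coverslip should not count as independent replicates.
6. Show representative traces that include the final ionomycin response, which confirms that the indicator could still report a rise in Ca²⁺.

Her vehicle controls already argue against rundown, and nicardipine at this concentration is expected to block depolarised Cav1.2 strongly. She should state the concentration and exposure time, and report that the KCl-evoked signal in this line depends on L-type channels. No additional blocker is needed, and the figure can go ahead as she proposed.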